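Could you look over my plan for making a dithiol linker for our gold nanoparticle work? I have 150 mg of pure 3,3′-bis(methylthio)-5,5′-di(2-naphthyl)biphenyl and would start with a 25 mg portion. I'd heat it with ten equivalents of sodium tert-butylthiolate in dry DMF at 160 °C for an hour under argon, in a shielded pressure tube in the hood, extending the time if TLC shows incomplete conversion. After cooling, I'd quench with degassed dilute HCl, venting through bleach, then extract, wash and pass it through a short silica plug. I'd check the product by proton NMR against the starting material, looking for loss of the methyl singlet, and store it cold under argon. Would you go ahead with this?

The conditions suit this substrate. Your 25 mg is about 0.05 mmol, so ten equivalents is roughly 56 mg of thiolate, or five per methyl group. The second demethylation may be slower because the molecule is already an anion, but the sulfurs are on different rings and meta to the biphenyl bond, so I would expect a modest penalty. With barely two equivalents, a little air or aged reagent could leave you at the monothiol. Your excess gives a reasonable margin, and you already plan to extend the heating if needed. The biphenyl and naphthyl groups should tolerate that.

Remethylation is unlikely, since the methyl groups end up in tert-butyl methyl sulfide, a poor methyl donor. DMF is only slightly above its boiling point, and the shielded tube, cooling and bleach trap address the pressure and the thiol released on quenching.

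The most plausible loss is oxidation to disulfides, which for a dithiol can mean poorly soluble oligomers. That is fastest while the product is a thiolate, and you keep it under argon at that stage and then quench with degassed acid. Hours on silica in air would be a concern, but a short plug should cost little. Disulfides would also lack the methyl singlet, although the spectrum you already plan should distinguish them. In deuterochloroform, the dithiol should show sharp aromatic signals and a two-proton SH singlet near 3.6 ppm in place of the methyl signal near 2.6 ppm, while a mixed tert-butyl disulfide would give a strong singlet near 1.3 ppm.

Yes, I would go ahead as written. The yield is hard to predict, but the 25 mg run is already a sensible trial and leaves you 125 mg to carry through afterwards.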